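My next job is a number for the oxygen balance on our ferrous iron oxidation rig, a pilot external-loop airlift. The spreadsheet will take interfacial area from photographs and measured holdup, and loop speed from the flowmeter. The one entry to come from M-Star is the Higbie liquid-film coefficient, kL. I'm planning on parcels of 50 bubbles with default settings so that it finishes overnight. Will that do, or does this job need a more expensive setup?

I should keep the default parcels and run it overnight. In a pilot airlift they are adequate for the Higbie kL, and that is all I am taking from the model.

I would answer differently if I needed simulated circulation. A parcel of N bubbles hands the liquid N^n times the force of one, and the default third-law exponent of 0.5 makes my fifty count for about seven. Mean velocity in this kind of rig then comes out around half of what individual tracking gives, although kLa looks much the same. To recover that velocity, I would use an exponent of 1 and small parcels.

But my loop speed comes from the flowmeter, and my area comes from photographs and holdup. The two quantities that parcels shift are therefore both measured, while the Higbie kL hardly changes. Extra runs to tune the coupling would buy me almost nothing.

So the work is routine. First, I'll enter the rig's geometry, air rate and bubble size, with liquid properties and oxygen diffusivity at our operating temperature. Diffusivity needs to be right, since the Higbie coefficient depends on its square root.

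Second, I'll select the Higbie expression, set 50 bubbles per parcel and make my normal resolution checks.

Third, I'll let the start-up pass and average kL over the bubbles and over time, continuing until the running mean is steady.

Fourth, I'll export kL itself and check that it is in metres per second. Multiplying by my measured area per unit volume will give the kLa for the balance.

Finally, I'll write the parcel size and coupling setting beside the entry, with a note that the run was made to supply kL, so that its purpose is clear to whoever opens the file next.

I'm queuing the job as planned.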